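An ingredient added merely to support an experiment can start to steer it, because feeble effects add up at high concentration. Take KPC-2, an enzyme that destroys antibiotics. The phosphate commonly used to steady its acidity competes with the antibiotic for the enzyme. Its efficiency then reads several times too low, though the curves look perfect.

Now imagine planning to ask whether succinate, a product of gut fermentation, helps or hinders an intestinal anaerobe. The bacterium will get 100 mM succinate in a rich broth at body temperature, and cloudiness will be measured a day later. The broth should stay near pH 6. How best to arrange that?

Once again the job invites plenty of a supposedly passive ingredient, which could shape the response. The bacterium replaces the enzyme, and strong phosphate could again make performance look poor, branding succinate an inhibitor. The mechanism here is unsettled, though the total load of dissolved ions is a suspect, so simply changing buffers is no assured cure.

In at least one such bacterium, 100 mM phosphate does no harm alone but converts succinate's slight boost into a steep loss of growth. A buffer-only control misses this entirely. Instead, grow cultures with and without succinate at 0, 10 and 50 mM phosphate, comparing within each pair and checking pH before and after. Pick the weakest buffer that holds pH within about 0.3 units. If succinate's effect changes between levels, report each separately with its final pH.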